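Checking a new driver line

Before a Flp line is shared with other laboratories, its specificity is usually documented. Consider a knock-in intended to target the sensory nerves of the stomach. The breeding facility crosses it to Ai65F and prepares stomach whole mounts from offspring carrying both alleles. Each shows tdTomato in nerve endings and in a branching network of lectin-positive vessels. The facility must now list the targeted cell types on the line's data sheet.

Leave the vessels off for now, because they are probably background. Ai65F can make real, reproducible tdTomato in gut, bladder and tracheal vessels without Flp. Before proposing present or embryonic driver activity, image stomachs from reporter-only mice, matching reporter copies, staining and exposure. Credit the driver only with labeling those mice lack. Evidence for this background is limited, so let your controls decide.

Also check each tissue against transcripts or agonist responses, including unlabeled cells. One cross can report well in one ganglion yet miss most expressing cells in another.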